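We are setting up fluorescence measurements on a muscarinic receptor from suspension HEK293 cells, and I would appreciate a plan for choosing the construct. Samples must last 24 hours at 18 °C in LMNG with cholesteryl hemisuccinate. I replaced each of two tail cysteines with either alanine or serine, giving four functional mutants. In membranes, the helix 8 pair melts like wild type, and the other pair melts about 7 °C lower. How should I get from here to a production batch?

The natural first move is to purify only the helix 8 pair, but that could leave you with the two worst constructs. Loss of palmitate can be invisible in membranes and severely destabilizing in detergent, whereas a mutant that melts early in membranes may behave almost like wild type once purified. The evidence does not establish how widespread this is, so test it in your LMNG mixture.

1. Purify all four mutants and wild type at small scale into the final buffer, with the same ligand and cholesteryl hemisuccinate concentrations. Including every candidate matters most. Allow about 20 ng per G protein activation reaction.

2. Incubate at 40–42 °C, adjusting until wild type decays measurably, and withdraw timed aliquots onto ice. Calculate A(t)/A(0) from background-subtracted activities. A ramp of 1 °C per minute gives a second comparison. Let these results overrule the membrane melts.

3. Map palmitate in wild type and mutants by tandem mass spectrometry, since neither position nor melting temperature identifies the site. Leave out reduction and alkylation to protect the thioester, digest with trypsin, chymotrypsin or both, and search for +238.23 Da on cysteine. Acylation is fragile and often partial, so a missing signal does not establish absence.

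4. Keep the acylated cysteine and use the better substitution at the other position. If the purified comparison proves impossible, put a mapped site ahead of a higher membrane melting temperature.

5. Leave the N-terminal glycosylation sites intact, because losing glycans can compound the loss of palmitate. Measure their contribution by comparing PNGase F treatment with mock treatment in both wild type and the acylation mutant.

6. Hold your chosen construct for 24 hours at 18 °C and assay it before scaling up. Bacterially expressed receptor, if you have any, will indicate what lacking both modifications may cost.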